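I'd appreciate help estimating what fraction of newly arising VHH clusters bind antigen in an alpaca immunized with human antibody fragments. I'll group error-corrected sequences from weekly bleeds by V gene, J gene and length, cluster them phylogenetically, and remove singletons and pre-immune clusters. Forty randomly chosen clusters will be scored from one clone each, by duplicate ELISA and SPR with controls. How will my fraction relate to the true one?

I'm letting one clone speak for each cluster, so I wonder whether a cluster could mix specificities. Shared V gene, J gene and length alone wouldn't guarantee common ancestry, especially with the limited set of alpaca VHH germline genes. However, the phylogenetic step further groups by sequence similarity, and a VHH has no unseen light chain to alter its specificity. Close relatives usually recognize the same epitope and differ mainly in affinity. To shift my estimate by ten percentage points, mixing would have to misclassify a net four of forty clusters in one direction, which seems unlikely with reasonably tight clustering.

I could also pick an early, weak member of a binding lineage, or one that folds poorly. That would pull the estimate down, but VHHs generally express well, and SPR alongside ELISA should detect fairly modest affinities. I'd expect to miss only an occasional cluster, and I'd record expression failures separately from nonbinders.

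Removing singletons and pre-immune clusters defines the population I'm describing. Some surviving clusters will be unrelated responses or older lineages missed in the first bleed, but random selection represents them fairly, and the assays should score them as nonbinders.

I therefore expect my fraction to be a reasonable estimate of the true fraction among newly detected, non-singleton clusters, perhaps slightly low. Sampling will be the main uncertainty: twenty binders out of forty would give 50%, with a 95% interval of roughly 35 to 65%. I'd go ahead and report it that way.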